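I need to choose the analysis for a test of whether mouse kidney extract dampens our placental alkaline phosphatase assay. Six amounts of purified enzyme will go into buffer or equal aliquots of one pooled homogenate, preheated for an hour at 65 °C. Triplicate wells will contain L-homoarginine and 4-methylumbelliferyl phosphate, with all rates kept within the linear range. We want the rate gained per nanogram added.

The extract is nominally inactivated, and inactivation can leave a good deal behind. Kidney's own phosphatase activity may well remain high here. If I were crediting total activity to a reporter, I would overestimate expression.

But that error needs the answer to depend on the absolute reading, and mine depends on a slope. Every extract well contains the same amount of the same pool, so surviving activity lifts all six points equally and changes only the intercept.

Ordinary regression will do. I'll fit rate against added enzyme for each series, with the usual free intercept, and report the ratio of slopes with its confidence interval.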